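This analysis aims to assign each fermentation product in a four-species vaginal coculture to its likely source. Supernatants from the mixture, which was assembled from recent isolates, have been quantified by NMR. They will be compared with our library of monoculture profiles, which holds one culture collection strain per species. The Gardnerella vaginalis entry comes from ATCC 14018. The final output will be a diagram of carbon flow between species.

Each library profile arises from one strain's enzymes, including any defects. Type strain ATCC 14018 has a prematurely terminated pyruvate formate-lyase gene and no detectable formate output. Its profile would wrongly exclude Gardnerella as a supplier to formate-consuming vaginal anaerobes, since UPII 315-A and other Gardnerella are producers.

Before assigning sources, we will therefore inspect every reference strain's relevant genes for stops, frameshifts and truncations, and verify secretion in triplicate 48-hour anaerobic cultures, subtracting medium blanks. Type strains receive no exemption. UPII 315-A, once verified, will replace the current entry.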